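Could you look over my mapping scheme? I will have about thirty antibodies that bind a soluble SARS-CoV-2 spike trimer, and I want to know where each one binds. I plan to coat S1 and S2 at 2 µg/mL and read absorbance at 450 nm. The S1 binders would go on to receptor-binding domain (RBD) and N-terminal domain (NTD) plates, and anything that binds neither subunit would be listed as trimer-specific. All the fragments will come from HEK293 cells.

Your trimer-specific list could end up holding NTD antibodies. An antibody can bind NTD as well as it binds the trimer and still fail on S1, even with both fragments made in HEK293 cells. How widely this happens is unknown, since the evidence covers only one commercial S1 and NTD pair. The plan below checks your own reagents.

1. Most importantly, run all thirty on NTD and RBD beside S1, S2 and the trimer, whatever their subunit results.
2. Coat equal molar amounts, because 2 µg/mL supplies many more molecules of a small domain than of S1.
3. Repeat with tag capture, in case orientation on the plastic matters. If S1 binding returns, adopt that format.
4. Include controls that bind both S1 and each domain. They show that the protein is present, but cannot vouch for your epitopes.
5. Follow up domain hits on the trimer with knockout mutations and competition against mapped antibodies.

Keep any antibody that binds only NTD and the trimer as an NTD lead, and assign it there once both trimer tests agree.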